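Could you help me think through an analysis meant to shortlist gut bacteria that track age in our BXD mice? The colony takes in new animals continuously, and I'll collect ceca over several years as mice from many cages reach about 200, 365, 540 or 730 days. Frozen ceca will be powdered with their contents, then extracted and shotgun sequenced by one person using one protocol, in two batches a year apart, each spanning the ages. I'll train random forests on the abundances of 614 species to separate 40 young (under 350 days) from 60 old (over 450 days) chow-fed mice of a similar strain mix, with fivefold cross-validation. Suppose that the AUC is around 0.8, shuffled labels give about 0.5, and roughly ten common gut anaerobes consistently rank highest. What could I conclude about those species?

I'd start with the size of the signal. With 40 young and 60 old mice, an AUC of 0.8 has a standard error of roughly 0.05, so it sits well clear of the shuffled result. The question is whether something other than age could supply that much separation.

My first thought is contamination or facility drift over several years. To mimic age, it would have to fall unevenly on young and old mice. Continuous intake means that both are collected over overlapping periods, and both sequencing batches span the ages, so drift, freezer time and batch should mostly add noise. The amounts also argue against stray contamination. Cecal contents hold roughly ten to a hundred billion bacteria per gram, so a species at 1% contributes at least ten million cells to a 100 mg sample. Reagent or handling contamination, perhaps thousands of cell equivalents, falls orders of magnitude short of shifting common gut anaerobes.

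I'd also consider cagemates, which share microbes and often an age, letting a forest score by recognising cages across folds. That could matter greatly if a handful of cages supplied each group. With 100 mice drawn from many cages over years, I'd expect modest inflation at most, and keeping each cage within one fold would measure it without any new samples.

So I'd conclude that these ten or so species are a reasonable shortlist of bacteria whose relative abundances are associated with age in chow-fed BXD mice in your colony, and that the community as a whole distinguishes young from old moderately well. I'd plot each species across the four ages to see the direction and shape of its change, since importance rankings give neither and correlated species can share credit. The result would not show that they cause aging or change in absolute numbers, but it supports the shortlist you want.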